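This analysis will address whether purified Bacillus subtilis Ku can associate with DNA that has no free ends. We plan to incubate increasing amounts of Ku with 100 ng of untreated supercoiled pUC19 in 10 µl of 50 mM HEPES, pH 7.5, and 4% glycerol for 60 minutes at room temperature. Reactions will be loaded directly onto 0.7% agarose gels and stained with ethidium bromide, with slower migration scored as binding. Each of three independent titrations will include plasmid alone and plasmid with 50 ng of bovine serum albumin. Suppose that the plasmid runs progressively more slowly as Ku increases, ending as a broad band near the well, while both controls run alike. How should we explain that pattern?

A slower band tells you that the DNA has changed in size, charge or shape, so it is worth asking whether anything besides bound Ku could do that. One candidate is a trace of nicking activity in the preparation, which the albumin control would not reveal. However, nicking converts supercoiled pUC19 into a discrete open-circular band that still runs well into a 0.7% gel. More nuclease would move more DNA into that band, and eventually into linear and smaller fragments, but would not push it progressively towards the well. Your buffer also has no added magnesium, which most nucleases need.

A related possibility is that Ku loads only at ends, either already present or made during incubation. A little linear DNA could account for a small shifted fraction, but the supercoiled band would then stay put. To explain movement of the whole population, nearly every circle would have to be cut through both strands, which is unlikely under these conditions.

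The material near the well could also include aggregates, since the buffer is low in salt and Ku has a basic C-terminal tail. That limits what you can say about stoichiometry at the highest concentrations, but the graded shifts before that point are what you would expect as protein accumulates on each plasmid.

I would therefore explain the pattern as Ku binding DNA without needing a free end, with increasing numbers of Ku molecules per plasmid and possibly bridging between plasmids at the top of the titration. Because the ring cannot thread onto a closed circle, contact through an exposed surface such as that tail is plausible, although this gel does not identify the surface or establish binding at physiological salt. If you want a simple confirmation, treat a shifted sample with SDS and proteinase K, which should restore the supercoiled band.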